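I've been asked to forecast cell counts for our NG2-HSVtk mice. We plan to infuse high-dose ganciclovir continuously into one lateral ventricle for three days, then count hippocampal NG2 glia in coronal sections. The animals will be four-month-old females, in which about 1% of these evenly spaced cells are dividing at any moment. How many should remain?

That 1% describes an undisturbed population, and we are going to disturb it. When a treatment kills dividing cells, and survivors divide to replace their neighbours, each death can supply new targets for as long as treatment lasts.

NG2 glia do fill vacancies this way, and our pump will still be running when they start. A forecast built on resting division could leave us expecting plenty of cells in nearly empty sections.

In NG2-HSVtk rats, 240 μg daily into the ventricle can remove about 85% of hippocampal NG2 glia in one day and over 99% in two, probably through this recruitment. I'll therefore pencil in near-complete loss, without splitting the difference. For mice that is only a suspicion, and results are mixed between labs. I'll check by counting NG2/Olig2 double-positive cells against vehicle controls on days one, two and three, keeping the hemispheres separate.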